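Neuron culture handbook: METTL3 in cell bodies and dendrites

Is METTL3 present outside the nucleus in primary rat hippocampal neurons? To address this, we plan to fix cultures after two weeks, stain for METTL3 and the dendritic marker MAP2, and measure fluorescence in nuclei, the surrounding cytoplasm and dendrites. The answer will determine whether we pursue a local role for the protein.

Most people would first reach for a knockdown-validated antibody such as Abcam ab195352. In cultured cell lines, however, its staining largely omits cytoplasmic METTL3, although its blots detect both pools. The same failure is unproven in primary rat neurons, but it would wrongly end this project.

1. **Begin with Proteintech 15073-1-AP at 1:100.** It stains both pools in cell lines, making it the best starting point for neurons.
2. **Stain METTL3-depleted sister cultures.** Fluorescence in dendrites or cell bodies counts only when knockdown lowers it.
3. **Fractionate parallel cultures and blot both compartments.** A definite band in cytoplasm free of nuclear contamination exposes a falsely blank stain.
4. **If transfection is workable, add Myc-tagged METTL3 and stain the tag.** Anti-Myc gives an independent view of where the protein can go.

Do not count on antigen retrieval or another fixative to rescue ab195352. Keep it for the blots, and decide on the project from the checked 15073-1-AP images and the fractions.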